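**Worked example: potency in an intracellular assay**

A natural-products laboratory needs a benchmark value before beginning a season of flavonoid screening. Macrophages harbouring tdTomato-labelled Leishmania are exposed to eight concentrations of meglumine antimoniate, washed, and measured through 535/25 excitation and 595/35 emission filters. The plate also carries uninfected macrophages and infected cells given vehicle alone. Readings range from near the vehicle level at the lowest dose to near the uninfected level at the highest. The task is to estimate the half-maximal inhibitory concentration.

Fluorescence measures parasite burden provided that the treatment contributes no light of its own. This condition can fail when macrophages are exposed to galangin, morin or related flavonol aglycones at tens of micromolar. The resulting background may persist through washes and blank correction, and potency must then be established from stained amastigote counts.

The only drug on this plate is meglumine antimoniate, which is not a fluorescent compound and is compatible with the tdTomato readout. The ordinary calculation therefore applies.

1. Subtract the mean reading of uninfected macrophages from every infected well.
2. Compute percent inhibition as 100 × (1 − T/V), where T and V are the corrected treated and vehicle signals.
3. Fit a sigmoidal curve against log concentration, using all eight doses. Because the responses lie on both sides of 50%, the IC50 requires no extrapolation.

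The fitted value can be reported as the benchmark, together with its confidence interval and exposure time. A good result with this drug does not establish that the flavonoids screened later will be free of interference.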